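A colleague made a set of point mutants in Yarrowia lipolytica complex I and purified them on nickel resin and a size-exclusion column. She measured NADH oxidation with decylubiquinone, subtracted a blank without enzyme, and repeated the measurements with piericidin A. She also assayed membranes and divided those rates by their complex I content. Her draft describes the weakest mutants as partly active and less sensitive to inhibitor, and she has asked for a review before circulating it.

Almost anyone would start as she did, by trusting NADH once the enzyme had passed through two columns. However, Yarrowia also makes NDH2, an alternative NADH dehydrogenase that can persist through both. It reduces decylubiquinone and is insensitive to piericidin, so it could explain both of her conclusions. Her blank cannot reveal it, because it arrives with the sample.

The essential revision is to repeat the measurements with deamino-NADH (dNADH), which complex I accepts and NDH2 essentially does not. Adjusting the old numbers will not do. Contamination differs even among wild-type batches, and subtracting each inhibited rate could discard the activity of a truly resistant mutant.

She should first examine each preparation by SDS-PAGE for an extra band near 60 kDa, which mass spectrometry can identify. She should then combine 0.5 µg/mL enzyme and 200 µM decylubiquinone at 32 °C in 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS, with and without 1 µM piericidin A. One set of wells is started with 200 µM dNADH and another with NADH. The linear slope of A340 minus A380 converts to µmol/min/mg as |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path length in cm × enzyme in mg/mL).

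Insensitive turnover confined to the NADH wells implicates NDH2. A dNADH rate that equals inhibited wild type and is unchanged by piericidin is background. Only an inhibited dNADH rate clearly above that level justifies a titration to confirm resistance.

The membranes also need dNADH, and their rates must exceed background before any normalization. At a quarter of wild-type content, dividing by content inflates background fourfold. She should list content separately, measured with 100 µM dNADH and 500 µM acetylpyridine adenine dinucleotide (APAD⁺) in the presence of piericidin and alamethicin, following A400 minus A450 (3.16 mM⁻¹ cm⁻¹). Until then, the draft's claims remain unsupported.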